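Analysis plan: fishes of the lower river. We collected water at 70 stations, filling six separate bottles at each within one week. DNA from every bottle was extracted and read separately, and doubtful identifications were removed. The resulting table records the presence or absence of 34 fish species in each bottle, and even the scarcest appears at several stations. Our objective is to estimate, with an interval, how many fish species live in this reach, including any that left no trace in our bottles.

First, we will establish how complete the sampling was, because this determines how to read the diagnostics. Using a pilot fit, we will average [1 − ψ(1 − (1 − p)^6)]^70 over the community distributions of occupancy ψ and per-bottle detection p, giving the fraction of species missed.

Richness N will be the sum of inclusion indicators in a data-augmented occupancy model, fitted in JAGS with a Beta(0.001, 1) inclusion prior. If the missed fraction is near zero, the indicators may mix very slowly, sending R-hat for N above 1.5 or even to infinity. Simply extending the run may not help. We will therefore start chains with different numbers of undetected fishes included, assess hyperparameter convergence separately, and plot N for each chain. Persistent sticking will be reported with the estimate, since chains frozen at 34 can imitate precision.

If more than about 15–20% were missed, we expect easier mixing but a wide, often inflated estimate, which we will treat only as evidence that the list may be incomplete. These expectations will need rechecking if we change sampler, parameterization or prior.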